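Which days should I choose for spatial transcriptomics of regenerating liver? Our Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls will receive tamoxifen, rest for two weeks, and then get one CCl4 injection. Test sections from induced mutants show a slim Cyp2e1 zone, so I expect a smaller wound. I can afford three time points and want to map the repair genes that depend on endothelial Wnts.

Change your injection order before buying slides. Deleting endothelial Wls two weeks ahead can leave no visible wound, even with some Cyp2e1 remaining. Your maps would then contrast injured with uninjured tissue, and ordinary damage responses would look like Wnt-dependent repair genes.

Inject CCl4 on day 0, while zonation is normal, and follow it with tamoxifen on three consecutive days in both genotypes. Bleed on day 2 and check that ALT/AST rise similarly, with supporting histology and F4/80 staining in companion animals on days 3–5. If injury matches, profile days 5, 7 and 15. Include tamoxifen-treated mice of each genotype without CCl4, since deletion shifts zonal expression by itself.

You cannot use Cyp2e1 width to correct for wound size. Stellate cell Rspo3 deletion also narrows that zone, yet necrosis is only reduced, so every genotype needs its own injury measurement.

The evidence for protection in Wls mutants is limited. If you have spare induced animals, pilot them with an early bleed as well as the day 2 sample.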